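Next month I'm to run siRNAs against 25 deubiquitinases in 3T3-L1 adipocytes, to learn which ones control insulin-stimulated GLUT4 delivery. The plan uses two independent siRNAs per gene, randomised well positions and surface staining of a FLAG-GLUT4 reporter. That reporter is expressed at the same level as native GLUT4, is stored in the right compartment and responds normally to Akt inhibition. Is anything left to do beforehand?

Off-target hits come to mind first, but requiring both siRNAs to agree deals with most of those.

I notice, though, that I'm trusting an engineered copy to report on a kind of manipulation it has never faced. Passing other tests says little about that one. For tagged GLUT4 the gap is real: it can look entirely healthy and yet hardly move under knockdowns that shift the native protein. The explanation is unknown, and even matched expression doubles total GLUT4. Both siRNAs could agree on a false negative.

I'll first put roughly ten known regulators through reporter and parental cells side by side, verifying equal depletion. I'll read FLAG in one, endogenous surface GLUT4 in the other, and transferrin receptor in both, all relative to non-targeting wells. I need reporter responses to track parental ones with a slope near one and ordinary replicate scatter. If the receptor tracks and FLAG doesn't, I'll screen in parental cells. I'll also repeat important negatives there before ruling any enzyme out.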